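A Rho pull-down is meant to tell you how much of this signalling protein is switched on. In cells lining blood vessels, though, the regulator DLC1 can block activation at the bottom membrane while the assay reads normally, because it also collects active Rho from everywhere else.

Immunologists meet something similar when they deplete dendritic cells from inflamed mouse lungs. Conventional subsets fall, inflammatory ones rise, and the overall count can stay level. In both cases, a real change disappears when it is added to things that behave differently. Now try a planning problem.

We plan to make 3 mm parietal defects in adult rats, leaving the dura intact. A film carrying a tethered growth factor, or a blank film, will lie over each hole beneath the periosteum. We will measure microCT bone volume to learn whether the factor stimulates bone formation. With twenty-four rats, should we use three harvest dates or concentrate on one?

Either schedule assumes that a whole-site measurement can see a one-sided treatment, yet whatever goes untreated will water down the response. Tissue touching the film corresponds to the bottom membrane, and old bone and deeper repair to the remainder of the cell. Unlike the lung, nothing has to move the opposite way. Dilution alone could make you abandon a useful factor.

In mouse parietal defects, some 60% of new bone is dural, so microCT can miss a deletion by SMA-CreERT2, which reaches mainly the outer surface and edge. For rats and films, that is only grounds for suspicion. Spend a few animals on a pilot to locate the labeled factor, measure each surface's share and choose one harvest date. Then section through the defect centers, trace outer, edge and dural new bone individually, and make the exposed sites your primary comparison.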